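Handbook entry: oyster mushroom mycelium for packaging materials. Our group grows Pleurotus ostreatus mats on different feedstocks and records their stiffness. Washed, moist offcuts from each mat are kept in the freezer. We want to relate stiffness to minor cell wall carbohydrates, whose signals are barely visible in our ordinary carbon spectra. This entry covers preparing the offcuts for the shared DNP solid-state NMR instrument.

DNP signals arise when microwaves transfer polarization from an added radical to nearby nuclei. Dense fungal walls appear to exclude the radical, so even prolonged stirring can yield no gain.

1. Cover 5 mg of mat with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) to supply the radical.
2. Grind them together for 10–15 minutes, because penetration needs mechanical help.
3. Compare microwave-on and microwave-off intensities at 99–105 ppm, since these peaks report on the wall. Aim for roughly 30-fold, a tentative target for this species, and regrind if only the solvent is enhanced.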